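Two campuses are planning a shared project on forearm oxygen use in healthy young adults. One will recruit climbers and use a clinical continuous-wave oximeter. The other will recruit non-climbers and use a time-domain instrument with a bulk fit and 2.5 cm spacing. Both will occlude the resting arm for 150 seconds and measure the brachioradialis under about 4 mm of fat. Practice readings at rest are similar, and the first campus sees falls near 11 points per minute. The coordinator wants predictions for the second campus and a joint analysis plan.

Most people would first apply 11 points per minute to both campuses, perhaps raising it for the instrument that can sense deeper.

Question 1. What should the second campus actually expect?

Answer: It should start from values for a similar instrument, geometry and muscle, which means a baseline near 70% and a loss of about 4 points per minute. The minimum is baseline minus rate times duration, so 70 − 4 × 2.5 = 60% if the decline stays steady. Recovery should run near 1 point per second and then overshoot. Borrowing 11 would predict about 43%. These guides come from a thin evidence base, so local pilots should refine them.

Question 2. Why can neither similar resting readings nor known oxygen consumption justify a common slope?

Answer: Each device reports its own estimate from its own sampled volume. Continuous-wave algorithms make assumptions about scattering, while bulk time-domain fits combine muscle with less active surface tissue. These are plausible, unconfirmed reasons why slopes can differ more than twofold while baselines nearly agree. A consumption calculation ignores both. Here, the instruments alone could make climbers appear to use oxygen far faster. Without a gold standard, neither device can be declared correct.

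Question 3. How should the project proceed?

Answer: Most importantly, measure both groups on the same instrument, so that device and group are not confounded. Use one muscle location and record fat thickness. Confirm every occlusion by loss of the finger pulse. Fit desaturation over the opening minute and reoxygenation from release until baseline is crossed. Retain the timed release, because a 40% target could need over seven minutes on the time-domain system.

If pooling is still wanted, measure some volunteers on both devices and plot difference against mean throughout the test. Inspect for clipping at limits such as 15% and 95%. If disagreement changes with saturation, no constant offset will repair it, and the devices should be analysed separately.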